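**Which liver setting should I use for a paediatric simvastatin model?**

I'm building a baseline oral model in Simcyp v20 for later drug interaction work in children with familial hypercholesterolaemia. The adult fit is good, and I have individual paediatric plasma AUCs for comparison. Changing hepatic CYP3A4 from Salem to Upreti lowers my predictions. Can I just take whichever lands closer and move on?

Not yet, because that switch also replaces Salem's default maturing gut curve with no intestinal ontogeny. Simvastatin undergoes heavy gut metabolism, so either organ could explain a better fit.

Type identical intestinal parameters into both liver runs. Do that three times, using a maturing curve, a flat curve and a copy of Upreti's hepatic curve. Pick the combination with low AUC fold error and no drift with age. Upreti in both organs is only a candidate, with slim and inconsistent support, so see whether your own measurements bear it out.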